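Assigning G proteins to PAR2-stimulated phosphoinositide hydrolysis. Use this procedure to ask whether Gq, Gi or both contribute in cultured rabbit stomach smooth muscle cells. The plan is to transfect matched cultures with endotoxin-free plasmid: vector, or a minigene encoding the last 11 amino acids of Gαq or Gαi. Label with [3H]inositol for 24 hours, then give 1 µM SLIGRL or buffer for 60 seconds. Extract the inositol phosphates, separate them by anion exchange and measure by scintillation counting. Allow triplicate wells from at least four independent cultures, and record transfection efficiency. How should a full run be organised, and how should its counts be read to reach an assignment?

These minigenes work because the Gα C-terminus is a major receptor contact, so the free peptide competes with the matching G protein. One concern is that any foreign peptide might dampen signalling, which empty vector would not reveal. To mimic blockade, it would have to remove a substantial part of the response. That is unlikely for an 11-residue peptide delivered with matched, endotoxin-free DNA, and general toxicity should also show in cell recovery or label incorporation. If only one minigene inhibits, the other serves as a peptide control. If both do, a scrambled sequence provides simple confirmation.

Incomplete transfection matters more for the size of the effect. With roughly 60% of cells transfected, complete dependence on one G protein would give at most about 60% inhibition. A residual response alone therefore does not establish a second pathway.

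The procedure can make the assignment. Split each culture among vector, Gq and Gi minigenes, ideally adding both together at equal total DNA, with triplicate buffer and SLIGRL wells for each. Time the 24-hour labelling to end about 48–72 hours after transfection. Wash, preincubate all wells with about 10 mM lithium chloride, stagger additions and stop with cold acid at exactly 60 seconds. Wash free inositol off the columns, elute the inositol phosphates, and count the lipid fraction too.

Subtract counter background, normalise to incorporated label and subtract each construct's own buffer value. Express that increment as a percentage of the matched vector increment, giving one value per culture. Provided vector cells respond clearly, inhibition by only one minigene implicates that G protein. Partial inhibition by each, with more from the pair, indicates both, which is the likeliest result in gut muscle, where Gq and Gi-derived βγ each activate phospholipase C-β. Pertussis toxin can confirm the Gi share. No inhibition with poor transfection is uninformative.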